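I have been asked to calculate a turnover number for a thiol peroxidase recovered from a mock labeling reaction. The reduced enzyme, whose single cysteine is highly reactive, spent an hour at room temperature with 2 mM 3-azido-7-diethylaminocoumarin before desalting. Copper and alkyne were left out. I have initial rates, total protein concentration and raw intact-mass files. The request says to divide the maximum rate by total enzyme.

That denominator assumes the cysteine survived. A reactive thiol can attack this azide unaided, releasing nitrogen, so I need the spectra first. I will look for parent at 0 Da, sulfenamide at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da, extending the deconvolution below the parent. The lighter species may be adduct that fragmented in the instrument, so I cannot count it as intact enzyme. Abundances are not predictable in advance. If either product appears, total protein may overstate active enzyme, and I will request rates from a vehicle-only sample.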